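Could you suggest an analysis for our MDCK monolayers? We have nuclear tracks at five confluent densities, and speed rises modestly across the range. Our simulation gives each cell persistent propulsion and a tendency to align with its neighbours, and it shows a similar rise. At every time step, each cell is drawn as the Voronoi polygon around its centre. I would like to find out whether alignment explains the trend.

You can go straight to testing alignment. A simulated speed-up needs extra scrutiny in Cellular Potts models, where a cell's pixels can separate and leak through neighbours. Your cells are Voronoi polygons, each a single piece by construction, so a connectivity constraint would have nothing to fix.

1. Simulate the densities counted in your imaging fields, and discard the initial relaxation.
2. Measure speed over equivalent time intervals in the model and the movies.
3. Calculate C(τ) = ⟨e(t)·e(t+τ)⟩ from the unit movement directions e. Fit φ·exp(−τ/τp), excluding zero lag, and check that the curve suits the data.
4. Compare speed, persistence time τp and neighbour alignment across densities.
5. Set the alignment strength to zero and repeat the series, then vary the other ingredients individually.

Alignment can really raise speed, because neighbours heading the same way obstruct each other less. If the full model matches and loses its rise without alignment, report alignment as a sufficient explanation within that model. Ruling out secreted signals would take experiments.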